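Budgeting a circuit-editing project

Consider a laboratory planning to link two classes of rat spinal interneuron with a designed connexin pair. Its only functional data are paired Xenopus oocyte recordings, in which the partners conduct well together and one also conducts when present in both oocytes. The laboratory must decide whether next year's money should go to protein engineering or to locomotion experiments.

The first expense should be a mammalian retest. Funding redesign at once may replace a usable protein, since self-coupling in oocytes can go with no detectable self-coupling in mammalian cells. Whether this extends beyond a single variant is not yet established.

Co-plate HEK293FT populations carrying green-tagged and far-red-tagged connexin, and verify that the protein reaches the membrane. By flow cytometry, exclude doublets and calculate 100 × dual-labelled cells / all labelled cells, using six replicates. Above all, use several doses that reach and exceed the expression planned for the rats. Wild-type and partner pairings show that the assay detects docking, while incompatible pairings set the background, roughly 1–3%.

Follow background-level self-scores with dual patch clamp in Cx43/Cx45 double-knockout cells, including a self-coupling positive control. If self-scores rise only at excessive doses, try limiting expression.

Release the engineering money if self-coupling persists at the required expression. Otherwise, fund the rat work within the tested range, allowing for untreated animals, animals given the intended pair, and animals given each variant on both sides of the circuit.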